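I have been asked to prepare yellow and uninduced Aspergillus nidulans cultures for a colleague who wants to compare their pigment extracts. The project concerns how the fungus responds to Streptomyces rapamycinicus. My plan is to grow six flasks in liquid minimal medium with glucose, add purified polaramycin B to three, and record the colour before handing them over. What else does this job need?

My first thought is whether the medium has too much food in it. When these two organisms face each other across a plate, the yellow shows readily in thin mycelium on nutrient-free agar and seems much harder to pick out in dense growth on minimal agar. If I were asking whether a live colony could signal across a gap, I would use nutrient-free agar and give each partner its own nutrient plug.

But I am adding the purified inducer to liquid cultures myself. About 0.5 µg/mL of polaramycin B induces the response in liquid minimal medium even with glucose present. Whatever explains the difficulty on plates, it gives me no reason to starve these flasks.

I do need a fair comparison, so the three untreated flasks will get the same volume of the solvent used for the stock. All six will share one spore suspension, one batch of medium and one incubator. I will keep the usual glucose medium, dose the treated flasks at 0.5 µg/mL, and record their colour against the solvent controls.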